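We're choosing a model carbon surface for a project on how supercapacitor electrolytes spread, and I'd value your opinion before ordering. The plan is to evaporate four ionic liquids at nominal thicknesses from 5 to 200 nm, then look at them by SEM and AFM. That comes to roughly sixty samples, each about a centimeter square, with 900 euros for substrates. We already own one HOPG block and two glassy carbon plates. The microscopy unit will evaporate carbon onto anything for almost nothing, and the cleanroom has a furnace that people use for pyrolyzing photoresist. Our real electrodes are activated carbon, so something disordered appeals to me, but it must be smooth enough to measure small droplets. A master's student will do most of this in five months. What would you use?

I'd use evaporated carbon on polished silicon for the main series, provided it survives your thickest doses. It is disordered, typically has subnanometer roughness, and is cheap enough that the student can repeat anything that goes wrong. However, ionic liquids can lift or displace thin evaporated carbon, leaving droplets on the support. On indium tin oxide, imidazolium salts can do this by roughly 75 to 150 nm, within your range. Silicon may behave differently, so test it first.

Buy three or four 100 mm doped silicon wafers with native oxide, which should cost roughly 100 to 200 euros. Each yields about fifty usable chips, and the doping helps prevent SEM charging. Dice them, clean with acetone, isopropanol and oxygen plasma, then deposit 15 to 20 nm of carbon. Coat in as few runs as possible and spread each batch across all four liquids, so that batch differences don't masquerade as liquid differences.

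Pyrolyzed photoresist is the best alternative. It is also very smooth, and closer to glassy carbon in bonding and conductivity, so I'd choose it if you want electrochemistry on the same surface. A usual recipe is an hour at 1000 °C in forming gas, but developing it could take several of the student's weeks. If someone already has it working, ask for a few comparison chips.

Use your HOPG as an ordered reference for a few conditions, cleaving it before each run and expecting droplets to collect at steps. Keep the glassy carbon for spot checks, since polishing scratches can pin small droplets. None of these reproduces the pores of activated carbon, so your results will describe wetting of a flat carbon surface.

Spend the first two weeks on a pilot with one liquid at 5, 50 and 200 nm, the other three at 200 nm, plus a blank. Dose bare silicon alongside. Look for blank roughness below about 0.5 nm RMS and droplets or films you can image reproducibly. Check between droplets and inside pinholes for retracted carbon by SEM and coating-deep steps by AFM. If the evaporated carbon proves grainy or inconsistent, switch to pyrolyzed resist then. If it opens up, stay at doses it survives, or switch and repeat the check.

Throughout, keep the delays between coating, dosing and imaging fixed, because carbon picks up airborne hydrocarbons and droplets coarsen. Do AFM before SEM, since the beam can alter the liquid, and put the leftover money toward AFM tips.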